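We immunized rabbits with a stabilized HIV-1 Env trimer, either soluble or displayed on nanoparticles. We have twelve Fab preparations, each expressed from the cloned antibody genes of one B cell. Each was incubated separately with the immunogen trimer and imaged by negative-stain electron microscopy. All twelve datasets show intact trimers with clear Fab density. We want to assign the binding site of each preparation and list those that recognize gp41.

The right analysis follows from how a Fab comes to appear in a map.

A Fab becomes visible when it occupies the same position on enough particles to form a class. In serum, many antibodies of different abundance and affinity share one probe, so a minor response may never reach that threshold. Some antibodies also break trimers apart, removing particles from the analysis. A related trimer that the animal never received may shed strain-specific binders or stay intact more often. These are plausible, unproven reasons why it can reveal extra responses, particularly on conserved gp41. Serum Fabs should therefore be mapped separately on both trimers and the results combined.

Here, each preparation comes from one B cell. It contains a single specificity, so there is no minor response to uncover. That specificity is already visible on intact particles. The immunogen trimer is sufficient, and the usual analysis can go ahead.

1. Process each dataset separately, so that any Fab density belongs to a known clone.
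2. Run two-dimensional classification, discard debris, and keep complexes covering a range of views.
3. Run three-dimensional classification and refine the Fab-bound classes. Particles with one, two or three Fabs reflect different occupancies of the same site.
4. Dock an Env model and a Fab model into each map, and record the footprint and angle of approach.
5. Compare each footprint with those of known antibodies, and list the clones that contact gp41. Negative stain locates a region, so use mutant binding assays if you need individual contacts.

Report the twelve assignments from the data in hand. They describe these clones, which are only a sample of the antibodies each rabbit made.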